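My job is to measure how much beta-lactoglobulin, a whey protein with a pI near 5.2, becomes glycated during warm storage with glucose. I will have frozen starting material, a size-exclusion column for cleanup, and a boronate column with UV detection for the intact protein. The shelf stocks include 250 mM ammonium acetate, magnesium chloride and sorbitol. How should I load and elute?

If I simply take the shelf buffer, every run will contain the same enormous excess of salt over protein. Anything that abundant can steer a process through feeble interactions, and I would never see it without changing the amount. I am reminded of a dye that must clump to make hydrogen under light. Concentrated ascorbate, supplied only to donate electrons, dissolves the clumps, probably by displacing the ions that hold them together.

My salt is supposed to assist binding, but could also decide what binds. With an acidic xylanase, 250 mM ammonium acetate and added magnesium can retain unglycated protein, perhaps by weakening charge repulsion. For whey protein that is only a suspicion, but it would make my glycation figures too high.

I'll start with 100 mM ammonium acetate alone at pH 8.6, then vary it with frozen and stressed material, keeping the concentration that gives the least control binding with repeatable areas. Intact mass spectrometry should show little glycated protein in the flow-through. For elution I'll add 400 mM sorbitol, and check that a higher concentration doesn't enlarge the peak.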